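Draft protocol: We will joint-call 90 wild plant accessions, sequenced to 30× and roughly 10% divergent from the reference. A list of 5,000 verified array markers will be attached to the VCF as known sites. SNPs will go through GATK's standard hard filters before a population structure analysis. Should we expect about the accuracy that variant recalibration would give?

Comments: Shallow coverage often troubles wild collections, but 30× removes that concern. Markers certified by another assay do catch the eye, since examples that your own instrument measures badly can make a learned filter too lenient. In recalibration, poorly called truth markers pull down the cutoff and probably let artifacts pass.

That can happen only if the markers set the cutoff, and yours are just labels beside fixed thresholds. Nor is there much reason to train on them, because at around 10% divergence recalibration appears to offer almost no advantage. Expect similar accuracy, and proceed as drafted.

1. Attach the whole marker list.
2. Apply the standard filters, including QD < 2, FS > 60, MQ < 40 and SOR > 3.
3. Analyse the passing SNPs.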